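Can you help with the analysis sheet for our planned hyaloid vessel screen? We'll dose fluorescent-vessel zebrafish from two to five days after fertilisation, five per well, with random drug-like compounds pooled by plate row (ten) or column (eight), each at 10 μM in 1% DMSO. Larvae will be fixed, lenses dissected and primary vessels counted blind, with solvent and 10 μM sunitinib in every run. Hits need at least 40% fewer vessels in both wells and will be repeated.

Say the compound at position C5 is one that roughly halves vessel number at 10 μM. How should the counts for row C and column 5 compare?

Both wells contain C5 at 10 µM, so the comparison depends on whether its nine companions in the row or its seven different companions in the column change what it does.

A companion could mask it by opposing its action, speeding its clearance or trapping it in a precipitate. Your margin is modest, since losing just over a fifth of the effect takes a 50% reduction below the cutoff. Still, that requires a fairly specific interaction, and most random compounds will do nothing to C5 or its pathway. I would expect masking only occasionally. The combined loads of 100 and 80 µM will also make some pools toxic, but death, oedema or stunting will be visible. Mark those wells as unscorable and retest the candidates singly if a crossing pool is positive.

I also considered whether the routine materials could treat the two wells differently. DMSO can increase uptake, but it is at a tolerated 1% in both. The plastic and the yolk take up lipophilic compounds, and medium pH affects their absorption, but these apply equally to both pools and to C5 alone at matched volumes. Fixative can dim the fluorescence, and dissection can tear vessels from the lens, but solvent controls get the same handling, and neither step should approach a twofold difference between groups. Exclude visibly torn specimens while you are still blinded.

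Row C and column 5 should therefore have similar counts, each about half the solvent value. If solvent lenses average four primary vessels, expect about two in each. No correction for pool size is needed. Have the sheet express each well as a percentage of its run's solvent mean, flag healthy wells at 60% or below, and list their intersections. C5 should normally be flagged and then confirmed on its own.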